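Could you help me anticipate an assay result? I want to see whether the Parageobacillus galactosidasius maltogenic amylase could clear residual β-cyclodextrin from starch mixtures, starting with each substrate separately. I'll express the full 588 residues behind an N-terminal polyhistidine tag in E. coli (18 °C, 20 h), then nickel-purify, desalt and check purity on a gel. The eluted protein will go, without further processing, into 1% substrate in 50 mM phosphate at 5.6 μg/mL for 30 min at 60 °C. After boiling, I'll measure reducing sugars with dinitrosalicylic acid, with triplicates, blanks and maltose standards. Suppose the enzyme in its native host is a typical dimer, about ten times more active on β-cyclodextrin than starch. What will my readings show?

I picture the enzyme folding slowly at 18 °C and pairing through its N-terminal domain, which helps shape the partner's active site to favour cyclodextrin. Could the retained tag obstruct that pairing? It would have to leave much of the protein monomeric to erase a tenfold preference, and a short, flexible tag is usually tolerated in this family.

Next it meets salt and imidazole, which desalting removes, before dilution to roughly 80 nM subunits. Dilution could loosen a weak dimer, but the interface is extensive and the buffer mild. Half an hour at 60 °C should also suit a thermophile's enzyme, so I expect it to stay largely paired and active.

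It then finds about 8.8 mM β-cyclodextrin, enough for roughly 30 mM maltose equivalents. At an illustrative 100 U/mg, it would release about 17 mM reducing ends in 30 minutes, so it could slow appreciably before boiling stops it.

I expect much stronger blank-corrected readings with β-cyclodextrin, with starch low but detectable. The ratio should be of the order of tenfold, or somewhat less if cyclodextrin runs down. Intact cyclodextrin should give a near-zero blank and starch a small one. I would dilute strong samples into the maltose standard range and add a five-minute point to capture the initial rate ratio.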